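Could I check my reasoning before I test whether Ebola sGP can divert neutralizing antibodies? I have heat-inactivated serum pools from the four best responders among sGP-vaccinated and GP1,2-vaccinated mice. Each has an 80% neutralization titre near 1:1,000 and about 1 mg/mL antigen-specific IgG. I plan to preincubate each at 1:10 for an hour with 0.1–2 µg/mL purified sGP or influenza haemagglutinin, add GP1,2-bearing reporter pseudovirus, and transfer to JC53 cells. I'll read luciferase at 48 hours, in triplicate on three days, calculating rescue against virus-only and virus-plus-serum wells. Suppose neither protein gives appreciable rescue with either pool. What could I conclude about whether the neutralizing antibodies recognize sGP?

You could conclude very little, because this design would probably give no rescue even if every neutralizing antibody recognized sGP.

Let me work through the amounts. At 1:10, you have about 100 µg/mL of specific IgG, which is roughly 670 nM antibody or 1.3 µM binding sites. Taking sGP as a dimer of roughly 100 kDa, your top dose is only 20 nM, or 40 nM subunits. It could therefore occupy about 3% of those sites at most. Meanwhile, the serum is a hundred times more concentrated than it needs to be for 80% neutralization, so you would have to remove around 99% of the neutralizing activity just to see infection return to 20%. Haemagglutinin should do nothing either way.

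I would dilute each pool to about 1:1,000, where specific IgG is roughly 7 nM, and titrate sGP up to 20 µg/mL or so, with matching haemagglutinin. Rescue by sGP alone would then indicate cross-reactive neutralizing antibodies, and no rescue at a clear molar excess would count against them.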